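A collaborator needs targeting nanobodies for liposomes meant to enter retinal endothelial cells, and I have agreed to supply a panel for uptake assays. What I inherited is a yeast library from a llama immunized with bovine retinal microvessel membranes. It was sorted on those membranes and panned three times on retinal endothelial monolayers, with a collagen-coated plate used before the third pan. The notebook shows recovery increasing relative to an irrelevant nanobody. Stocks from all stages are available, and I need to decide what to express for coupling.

Uptake depends on binding the cell itself, and these counts do not establish that. Microvessel membranes can bring matrix along, and monolayers make their own, so matrix binders could be the majority while still outscoring the control. The late collagen step probably missed most of them. I'll return to the membrane-sorted stock and subtract on retinal endothelial matrix in every round from the outset, unless matrix binding proves to be at background.

1. A week ahead, I'll grow cells to 90% confluence, then culture them for 4–6 days with 500 kDa dextran sulfate. Recipes range from 5% to far less, so I'll test tolerance.
2. I'll decellularize briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, using no enzymes, then rinse well and confirm that matrix remains.
3. Keeping the selection at 4°C in PBS with 1% BSA, I'll block this plate and a normally grown confluent plate for 30 minutes.
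4. Induced yeast go onto matrix at 8 × 10⁶ per well of a six-well plate, in enough wells to cover diversity tenfold, and rock gently for two hours.
5. Unbound yeast, pooled with two washes, go straight onto live cells for two hours of rocking, followed by three washes.
6. I'll scrape the cells into SD-CAA, plate dilutions, and regrow the remainder. Matrix-bound yeast get scraped and plated solely for counting.
7. Each substrate's recovery is yeast recovered divided by yeast applied. I'll repeat until cell recovery divided by matrix recovery is well above one and cell recovery clearly exceeds the irrelevant nanobody's.
8. I'll check single clones on both substrates, then as soluble proteins on live cells and retinal sections. Sections alone won't do, because basement membrane binders also trace vessels.

Support for this approach is limited, and its use with nanobodies is an inference. A parallel arm without subtraction would show me what it adds. Only clones that pass step 8 will go onto liposomes.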